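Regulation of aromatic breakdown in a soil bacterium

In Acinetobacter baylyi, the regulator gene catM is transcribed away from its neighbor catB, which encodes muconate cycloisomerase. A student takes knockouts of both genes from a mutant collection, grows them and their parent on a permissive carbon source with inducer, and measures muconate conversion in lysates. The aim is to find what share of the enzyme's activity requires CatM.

The usual approach credits the regulator with the whole difference between parent and knockout. This fails if the deletion also damages the target, because activity then falls whether or not the regulator matters. Library deletions inherit older gene boundaries, which is a reason to check them. The E. coli Keio deletion of yqhC, for instance, extends into yqhD, although that single case says nothing about frequency elsewhere.

First determine the replaced interval, which lies between the homology arms defined by the construction primers. Sequence both cassette junctions if the primers are undocumented. Examine the interval on both strands for any part of catB, its ribosome binding site, its promoter or its regulator binding sites.

Any such loss calls for a new, sequence-verified deletion confined to catM. Where control elements are poorly located, make one version starting just after the start codon and another farther inside. Matching activities support regulation, while a mismatch suggests a local effect or residual CatM function.

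The required share is then (parent − clean catM knockout) / (parent − catB knockout), provided other enzymes contribute equally in all strains.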